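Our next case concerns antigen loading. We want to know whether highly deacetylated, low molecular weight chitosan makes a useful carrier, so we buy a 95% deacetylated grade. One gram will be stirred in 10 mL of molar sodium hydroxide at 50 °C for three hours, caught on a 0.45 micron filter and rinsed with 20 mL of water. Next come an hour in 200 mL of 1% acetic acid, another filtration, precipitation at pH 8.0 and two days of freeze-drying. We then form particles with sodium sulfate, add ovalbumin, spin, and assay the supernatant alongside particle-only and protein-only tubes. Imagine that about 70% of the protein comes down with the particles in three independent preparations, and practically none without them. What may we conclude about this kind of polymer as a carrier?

I first want to know whether the polymer that binds the ovalbumin is still the polymer we bought. An alkali wash followed by dissolution and reprecipitation is a cleanup suited to ordinary chitosan. It relies on the chains being insoluble in base, soluble in dilute acid and chemically stable in both. A 95% deacetylated grade has plenty of amines, with a pKa near 6.5, so it should dissolve in the acid and precipitate at pH 8. Very short oligomers would be lost, but typical low molecular weight grades run to tens of kilodaltons or more and should be recovered.

Could the treatment change its structure? Alkali removes acetyl groups, but substantial deacetylation generally takes roughly 40 to 50% sodium hydroxide at much higher temperatures. Here I have 4% at 50 °C, and only one residue in twenty still has an acetyl group to lose. An hour in dilute acetic acid should likewise cause little chain cleavage. Even if both reactions occurred slightly, I would still have highly deacetylated, low molecular weight chitosan.

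I also wonder whether protein could seem to leave the supernatant without binding. The protein-only tube, in the same medium, rules out appreciable precipitation or loss to the walls, while the particle-only tube accounts for assay background. Binding also makes chemical sense, since ovalbumin is negatively charged above about pH 4.6 and can associate with protonated amines.

I would conclude that this highly deacetylated, low molecular weight chitosan forms sulfate particles that reproducibly load about 70% of the offered ovalbumin at the ratio and in the buffer tested. That supports this kind of polymer as a useful carrier as far as loading goes, and the purification does not undermine the attribution. Release, antigen integrity and immune response are the next questions.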